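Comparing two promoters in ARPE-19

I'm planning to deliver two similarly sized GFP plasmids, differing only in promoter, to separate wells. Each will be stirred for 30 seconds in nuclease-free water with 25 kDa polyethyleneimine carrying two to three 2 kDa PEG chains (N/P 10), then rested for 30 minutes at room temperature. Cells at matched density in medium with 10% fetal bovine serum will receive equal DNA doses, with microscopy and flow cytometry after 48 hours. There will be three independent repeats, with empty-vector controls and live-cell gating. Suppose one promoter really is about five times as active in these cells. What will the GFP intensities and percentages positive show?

Your two plasmids should package and enter cells alike, so the question is whether anything distorts expression or its readout. Serum is one candidate. At 10%, it supplies roughly 2 to 3 mg/mL of albumin against a few µg/mL of polymer at usual doses. But albumin carries only about 15 to 20 net negative charges, whereas a plasmid carries around ten thousand and binds cooperatively. Albumin will coat particles and take up some free polymer rather than strip out the DNA wholesale. Two or three short PEG chains leave nearly all the amines available, and any loss of delivery should affect both plasmids equally.

The other consideration is the positivity threshold. Delivered copy number varies over orders of magnitude, so the stronger promoter will lift some dim cells over the gate. Those cells pull down the average of the positive population, which can make a gated comparison understate the difference. GFP maturation takes roughly an hour or less, so it won't matter at 48 hours.

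Expect clearly brighter cells with the stronger promoter, and roughly fivefold higher mean GFP across all live cells after subtracting the empty-vector background, provided the brightest events stay on scale. The percentage positive should also rise, but usually by much less than fivefold, because it is capped by the fraction receiving plasmid. Use the background-subtracted arithmetic mean as your measure of promoter activity.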